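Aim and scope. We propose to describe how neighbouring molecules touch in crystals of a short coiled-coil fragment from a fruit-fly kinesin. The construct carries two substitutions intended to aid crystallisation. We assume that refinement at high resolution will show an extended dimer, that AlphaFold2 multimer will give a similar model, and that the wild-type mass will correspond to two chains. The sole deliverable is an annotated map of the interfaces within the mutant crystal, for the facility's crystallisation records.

Diffraction data arise from many copies of a molecule repeated in a lattice, so the resulting electron density shows that construct in that packing arrangement.

Errors can enter when such a structure is carried over to another sequence in solution. The helical core of human TEX12 shows how large they can be: its mutant crystal dimers are up to double the length of the dissolved wild-type dimer, despite having the same number of chains.

Our deliverable concerns only the crystal that will be measured. Its contacts are the same whatever shape the wild type takes in buffer, so standard crystallographic analysis is sufficient.

We will generate symmetry mates from the refined coordinates and list residues with atoms within 4 Å of another chain. For each distinct interface, we will calculate buried surface area and assign hydrogen bonds and salt bridges where the density supports the side chains. Contacts involving either substitution will be highlighted. The map will be titled with the construct and crystal form, and we will prepare it from the crystal structure alone.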